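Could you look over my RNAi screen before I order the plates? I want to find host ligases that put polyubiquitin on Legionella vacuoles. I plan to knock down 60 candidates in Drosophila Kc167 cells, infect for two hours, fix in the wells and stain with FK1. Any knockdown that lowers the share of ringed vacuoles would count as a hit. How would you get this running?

Run a pilot first, since a missing ring only means something if rings are visible without knockdown. Cytosolic staining reportedly swamped them in one group's Kc167 and U937 cells, though no data were shown. Experience varies between labs, with others scoring intact U937 cells successfully, so test your own line.

Give control-RNAi cells either wild-type or dotA bacteria for two hours. Stain them in the wells, omit FK1 from one extra well, and photograph everything at one unsaturated exposure. You want obvious wild-type rings and almost none with dotA.

If the well without FK1 glows, adjust blocking or imaging. If cells are dark and ringless, examine the antibody, permeabilization and infection. If FK1 lights the cytosol too strongly to see rings, try staining vacuoles isolated from a postnuclear supernatant, handling both strains alike. That is laborious across 60 knockdowns and may cost you fragile vacuoles.

Screen in the wells if the intact pilot passes, counting at least 100 vacuoles per replicate. Otherwise, hold the order until one preparation clearly distinguishes the strains.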